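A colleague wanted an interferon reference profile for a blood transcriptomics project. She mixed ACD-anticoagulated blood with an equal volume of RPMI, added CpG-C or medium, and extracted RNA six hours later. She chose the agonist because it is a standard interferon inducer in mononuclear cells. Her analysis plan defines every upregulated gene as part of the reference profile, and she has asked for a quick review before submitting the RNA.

This plan risks putting an interferon label on an inflammatory gene list. In six-hour ACD blood cultures, the oligonucleotides CpG-C and ORN-8L tend to drive IL-1/NF-κB transcription, and even a secondary interferon signature cannot be assumed. Their behavior in mononuclear cells is a poor guide to this matrix.

The most useful change is to switch to a small molecule. R837 and R848 both induce interferon genes under these conditions, although R848 brings inflammation too. If TLR9 is essential, she should use PBMCs or first demonstrate the response in blood.

She can test her existing RNA by scoring two sets separately: IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA, and then IFIT1, ISG15, MX1, and RSAD2. Each score is the percentage of genes that at least double relative to that donor's medium well. Any inflammation calls for an endotoxin check.

Because findings differ between laboratories, she should also titrate CpG-C in donor-matched blood and PBMCs, with R848 and IFN-α controls. Working blood controls alongside a PBMC-only interferon response would implicate the matrix.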